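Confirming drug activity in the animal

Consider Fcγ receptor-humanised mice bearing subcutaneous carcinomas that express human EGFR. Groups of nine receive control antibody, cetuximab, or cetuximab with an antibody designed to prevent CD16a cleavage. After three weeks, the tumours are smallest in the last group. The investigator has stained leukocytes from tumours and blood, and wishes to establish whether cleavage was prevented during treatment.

The answer should be sought in circulating NK cells. Identify them without using CD16, and calculate 100 × CD16a⁺ NK cells / all NK cells per animal. Blockade is supported when cetuximab lowers this value relative to control and adding the blocker prevents the fall. Within tumours, the same effective combination can leave NK cells and macrophages with less CD16a, probably because processes besides cleavage regulate the receptor there. Low tumour staining therefore does not establish failure. Evidence for this contrast is limited, so confirm the initial fall in each model.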